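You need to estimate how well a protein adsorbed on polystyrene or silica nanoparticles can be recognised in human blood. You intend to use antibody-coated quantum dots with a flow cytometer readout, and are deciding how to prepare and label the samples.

Label in both buffer and 50% target-depleted serum or plasma. Buffer alone can overstate binding about five- to twentyfold, as it does for transferrin on polystyrene and corona IgG on either material. Titrate for one hour at 37 °C with agitation, then compare unwashed, blank-subtracted plateaus at equal particle concentration. If they agree, keep the buffer value. Otherwise, apply the medium only before labelling to check for lost or covered epitopes, and only afterwards to check for optical interference or probe loss. If neither lowers the signal, the medium hinders binding. Report each value with its medium.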